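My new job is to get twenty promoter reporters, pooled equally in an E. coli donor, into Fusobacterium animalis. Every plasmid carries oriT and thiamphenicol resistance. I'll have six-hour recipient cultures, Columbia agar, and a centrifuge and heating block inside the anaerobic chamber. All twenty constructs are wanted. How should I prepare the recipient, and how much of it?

Oxygen damage during handling would be the usual fear, but I can do all of that inside the chamber.

The open choice is how to condition cells for an infrequent transfer, and I'm tempted to copy what works elsewhere. Yet helpful stresses don't carry reliably between species, so the familiar one may cost effort and add nothing. For me that would be the heating block. Fifteen minutes at 42°C has no demonstrated benefit in F. animalis, and choosing it could forfeit three quarters of the attainable colonies, with some promoters among them.

The stress that does help is ethanol, by about fourfold. I couldn't have reasoned my way to that, as the mechanism is unknown and the evidence is from a single strain. I'll give the washed recipient 12% ethanol for 15 minutes, wash again, and only then add donor. Untreated portions and viable counts will let me check the benefit.

For 95% confidence of getting everything, I need 20 × ln(400), or about 120, independent transconjugants. Untreated efficiency is 10^-8 to 10^-7, so that takes 1.2 to 12 billion recipients. I'll treat 12 billion, keep any gain as margin, and genotype colonies until all twenty appear.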